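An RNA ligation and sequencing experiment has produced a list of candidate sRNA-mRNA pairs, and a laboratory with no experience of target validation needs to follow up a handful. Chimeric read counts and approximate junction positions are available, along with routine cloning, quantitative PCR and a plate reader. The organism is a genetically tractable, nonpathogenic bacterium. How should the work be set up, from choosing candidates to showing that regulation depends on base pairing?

Use reporter fusions and compensatory mutations.

1. Choose about five pairs with reproducible chimeras, enriched relative to transcript abundance. Favour those where IntaRNA predicts pairing near the junction and start codon.
2. Fuse each leader and 10 to 20 codons to GFP under a constitutive promoter. Put the sRNA on a compatible inducible plasmid, ideally in its deletion strain.
3. Compare fluorescence per OD against empty vector in three cultures, including an unrelated fusion and nonfluorescent cells. Twofold changes are workable.
4. Check native mRNA by qPCR after ten minutes of induction, remembering that translational control may leave levels unchanged.
5. Swap two or three central G-C pairs, sparing the ribosome binding site, and test all four combinations. Each mutation alone should weaken regulation, and together they should restore it. Before ordering, scan the cloned region for a second match to the same sRNA bases. If there is one, compensate the sites singly and together, since rescue may need both.

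Start with a known pair as your positive control, if one exists.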